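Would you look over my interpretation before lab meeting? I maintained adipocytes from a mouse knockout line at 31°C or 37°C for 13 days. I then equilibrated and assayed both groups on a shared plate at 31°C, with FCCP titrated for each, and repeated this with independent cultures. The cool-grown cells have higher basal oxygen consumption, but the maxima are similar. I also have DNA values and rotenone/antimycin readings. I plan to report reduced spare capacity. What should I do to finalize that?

Traces like these arise when cells use more oxygen at rest without raising the rate that FCCP can elicit. They can also arise when cool-adapted adipocytes are warmed to 37°C for measurement, which can conceal a higher maximum while preserving the basal increase. You measured both groups at 31°C, so the adapted cells were never warmed, and your reading is appropriate.

Finish in the ordinary way:

1. Take each well's rotenone/antimycin rate away from its starting rate and its highest FCCP rate. These are your basal and maximal values.
2. Express both per unit of DNA, and subtract basal from maximal to obtain spare capacity.
3. Compare the groups using independent cultures as replicates, and show confidence intervals so that listeners can judge how similar the maxima are.

If the corrected numbers agree with the traces, tell the meeting that cool adaptation in this line raised basal respiration and reduced spare capacity at 31°C, with no detectable rise in the maximum. That claim needs no additional run.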